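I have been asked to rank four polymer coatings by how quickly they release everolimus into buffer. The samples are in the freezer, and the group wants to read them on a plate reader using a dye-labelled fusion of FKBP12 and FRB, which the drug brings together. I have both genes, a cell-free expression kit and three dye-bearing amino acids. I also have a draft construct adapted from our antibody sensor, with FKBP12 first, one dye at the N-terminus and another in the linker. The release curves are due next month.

Every release curve will depend on a small fluorescence change, so I need to settle the construct first. Tryptophans quench the dye at close contact, and binding relieves some of that quenching. FRB has four tryptophans and FKBP12 has one, so I will put FRB directly after a single N-terminal dye.

I will drop the linker dye. It helps some antibody sensors, but here the dyes may quench each other with or without drug, which can shrink the response. Extra quenching helps only if binding releases it. These rules rest on rapamycin sensing in buffer and one second-dye position, so I will also make the reverse order if material allows.

My steps are these.

1. I will check tryptophan accessibility in the structure.
2. I will build a short N-terminal tag with one amber codon, a flexible spacer of about eight residues, FRB, about fifteen flexible residues, FKBP12 and a C-terminal tag. Purifying through that last tag removes truncated chains.
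3. I will try ATTO520 first.
4. I will measure fluorescence without drug (F0) and at saturation (Fsat), alongside a solvent control. My starting conditions are 0.5 nM sensor and 1 µM drug in PBS with 0.05% Tween 20 and 1% BSA at 25 °C.
5. I will read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling, and (Fsat − F0)/(Fden − F0) gives the fraction released.
6. If the ceiling is near one, I will change the dye or its position. If it is high with little release, I will work on release and add no quenchers.
7. I will titrate everolimus in the release buffer and fit a four-parameter logistic curve.

Only then can I dilute samples into the responsive range and calculate release rates. I will plan replicates for brightening of about half at best, however high the ceiling looks.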